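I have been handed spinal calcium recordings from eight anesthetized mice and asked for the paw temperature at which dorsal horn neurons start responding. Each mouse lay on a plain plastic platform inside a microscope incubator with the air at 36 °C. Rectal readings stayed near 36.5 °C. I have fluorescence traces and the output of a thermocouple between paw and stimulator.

Most people would align the traces and read off paw temperature at response onset. Is anything against that? I would hesitate if a heated floor had been supporting core temperature in cooler air. A small patch of belly then replaces the whole heat deficit and can reach a noxious 44–47 °C, possibly damping responses elsewhere. But these mice lay on plain plastic in air near core temperature, so there was no hot patch. I will align the traces, find each neuron's onset temperature and summarize by mouse.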